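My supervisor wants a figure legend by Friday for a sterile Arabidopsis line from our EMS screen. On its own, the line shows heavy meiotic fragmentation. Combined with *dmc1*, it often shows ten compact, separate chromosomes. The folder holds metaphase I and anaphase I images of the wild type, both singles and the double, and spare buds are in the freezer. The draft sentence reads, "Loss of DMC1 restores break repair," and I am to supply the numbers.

Every image in this folder shows sister chromatids that are still joined. A snapped chromatid can pass for whole at those stages, probably because cohesion pins it to its partner, so these pictures cannot support the sentence.

I will spread the spare buds until each genotype has about 50 cells in anaphase II or early telophase II, taken from several plants and excluding metaphase II. I will note fragment numbers and bridges to catch partial repair. Then I will work out the fragmented share of cells for each plant at each stage and set the double beside both singles. A steeper increase across divisions than in *dmc1* would point to damage that the folder missed.

I also need seeds per silique, which should approach the low *dmc1* value if rescue is complete.

The draft can stand only if the late cells are about as clean as those of *dmc1* and we have evidence that breaks form. If nearly all are fragmented, the legend will say that meiosis I looks milder but repair remains defective.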